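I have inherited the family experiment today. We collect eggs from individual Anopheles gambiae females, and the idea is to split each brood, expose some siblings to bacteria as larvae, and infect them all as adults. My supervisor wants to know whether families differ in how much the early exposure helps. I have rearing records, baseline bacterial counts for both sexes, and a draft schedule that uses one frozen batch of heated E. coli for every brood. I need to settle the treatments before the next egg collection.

The usual way to standardize exposure is a single killed batch, but killing can remove the benefit I want to compare. Every family could look equally unresponsive, and I would be ranking noise. Live E. coli should cut adult loads by more than half. So should undegradable beads, apparently because the stimulus needs to last through metamorphosis. Live cells therefore get first claim on each brood.

For each session I will grow a tetracycline-sensitive laboratory strain overnight at 37°C in LB and use it fresh at an OD600 near 5. Each early fourth instar gets 69 nL in the mesothorax, or about 34,000 colony-forming units. Consistency will come from plating every inoculum and adjusting, with dose calculated as colonies × dilution factor × injected volume ÷ plated volume, using the same volume units.

Siblings will receive sterile LB. Broods are small, so pooled larvae will supply a parallel comparison of live cells, LB, no treatment, culture heated at 95°C for 10 minutes, and 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. Support for persistence is limited, and this lets me check it here.

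Five days after emergence, I will inject a similar dose of tetracycline-resistant E. coli, then plate individual homogenates on tetracycline 24 hours later. Leftover larval bacteria cannot grow there. Unchallenged adults will provide hemocyte counts and carryover counts on plain agar.

I need at least three independent trials, each with ten or more adults per treatment and sex, and many more to compare families. My model will include treatment, sex, their interaction, and family variation in the treatment effect.

If neither beads nor live cells work, I will examine delivery first. Carryover or raised hemocytes before challenge would make this transstadial immune activation rather than strict priming. Either way, I cannot assume that families with better clearance survive better.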